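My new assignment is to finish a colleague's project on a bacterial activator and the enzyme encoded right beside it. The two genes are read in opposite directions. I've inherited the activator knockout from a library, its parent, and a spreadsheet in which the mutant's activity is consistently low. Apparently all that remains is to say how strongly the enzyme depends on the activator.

I need to work out exactly which bases this mutant lost before I trust that spreadsheet. I'll match the homology arms on the original primers to the parent genome, since the cassette replaced everything between them. If I can't find the primers, I'll have both junctions sequenced. Then I'll check both strands in the latest annotation, because the library's designers may have worked with different gene boundaries.

What worries me is losing the front of the enzyme gene, its ribosome binding site or its promoter region. That could produce these same low numbers with no regulation at all. Their consistency is no comfort, and I'm less likely to question them because they're what everyone expected.

If I find damage, I'll write up the old data as a disruption of both genes. Then I'll make and sequence a tighter deletion inside the activator gene, keeping the intergenic stretch, and assay it beside the parent and an enzyme knockout. Adding back just the activator should rescue it. My colleague's conclusion may survive, but a strain with both genes damaged couldn't establish it.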